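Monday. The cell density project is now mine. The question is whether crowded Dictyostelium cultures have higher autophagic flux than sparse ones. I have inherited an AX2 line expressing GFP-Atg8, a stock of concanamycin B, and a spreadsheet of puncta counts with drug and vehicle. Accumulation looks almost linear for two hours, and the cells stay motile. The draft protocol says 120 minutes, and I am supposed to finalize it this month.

That straight line is tempting, but reporter aggregates could build up steadily too, in cells that still crawl. Nothing in the spreadsheet tells me that the late puncta require autophagy.

I need an AX2 atg1 knockout carrying our construct. I will run it beside the parent at both densities, with drug and vehicle, sampling every half hour for two hours. Parallel wells loaded with FITC-dextran and TRITC-dextran will show when acidity starts to fail.

For each combination I want the difference in mean puncta per cell, drug minus vehicle. Once lysosomes are impaired and the parent's difference is dependably positive, I have my floor. When the knockout's difference begins moving off zero, I have my ceiling, unless saturation or damage comes first. If that rules out 120 minutes and leaves some lysosomes working, I will live with the smaller signal.

Both densities get the same time inside those bounds. I will check there that the knockout's confidence interval excludes a shift large enough to change my density comparison. Then I will cross-check with protease inhibitors, timed the same way. I still won't know whether the drug itself stimulates real autophagy.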